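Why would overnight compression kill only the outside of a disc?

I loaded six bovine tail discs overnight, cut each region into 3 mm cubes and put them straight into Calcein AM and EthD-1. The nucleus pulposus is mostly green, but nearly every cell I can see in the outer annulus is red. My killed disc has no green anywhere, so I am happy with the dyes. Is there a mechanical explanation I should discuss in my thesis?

Those cubes may be healthy. Even in small pieces, Calcein AM can miss living outer annulus cells, probably because it penetrates poorly, while EthD-1 still marks dead ones. Tissue that is about 90% viable can then read around 3%. Your killed disc cannot expose this, since it should lack green anyway.

Repeat the experiment, giving samples and controls 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C before staining. Include freshly dissected tissue from every region, and blame compression only once each of these controls exceeds roughly 85%.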